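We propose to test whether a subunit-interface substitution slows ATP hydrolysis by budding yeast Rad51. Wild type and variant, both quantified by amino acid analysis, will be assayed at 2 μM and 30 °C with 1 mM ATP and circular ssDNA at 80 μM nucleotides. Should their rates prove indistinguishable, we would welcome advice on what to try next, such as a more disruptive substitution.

Most reviewers would ask whether errors in protein concentration could cancel a real difference, but amino acid analysis deals with that.

My concern is that an assembly partner is supplied in abundance, with no intermediate amount tested. Useful output often tops out at moderate drive, because further pushing can change what gets built. Implant coatings show this. A short layer of water-attracting polymer can prevent scarring, whereas a thick layer can cause more than none at all, probably because it grows rough.

Here the drive is DNA, at 40 nucleotides per protomer, and the thing being built is the active filament. If that dose depresses wild type more than the variant, you could discard an informative substitution as harmless.

Human RAD51 gives grounds for suspicion. Its turnover passes through a maximum as ssDNA increases, possibly because the protein then spreads into shorter filaments, and excess DNA can erase a nearly twofold difference from a variant. The yeast protein may merely level off.

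Before making another mutant, therefore, assay both proteins at 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, keeping protein and ATP fixed. Compare them at the wild-type optimum, looking first near 6 μM, or three nucleotides per protomer. A lower maximum at the same dose would count against weak binding, while one displaced toward more DNA would call for a direct test of binding and assembly.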